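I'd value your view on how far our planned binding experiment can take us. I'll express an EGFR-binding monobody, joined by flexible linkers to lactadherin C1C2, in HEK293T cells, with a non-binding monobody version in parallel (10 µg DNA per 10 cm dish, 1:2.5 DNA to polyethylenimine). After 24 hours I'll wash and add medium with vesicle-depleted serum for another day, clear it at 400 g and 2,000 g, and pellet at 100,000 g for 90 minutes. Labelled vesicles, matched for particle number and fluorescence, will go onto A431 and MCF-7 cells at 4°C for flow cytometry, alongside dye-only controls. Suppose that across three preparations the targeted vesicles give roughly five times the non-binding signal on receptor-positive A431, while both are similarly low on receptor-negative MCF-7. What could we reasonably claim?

I start with what the comparison isolates. Both constructs use C1C2 to attach to vesicle phosphatidylserine, and both go through the same transfection, pelleting and labelling. At 4°C, endocytosis is largely suppressed, so the signal should mainly reflect surface binding.

Could the fusion change vesicle size or shape? It might relative to unmodified vesicles, but the comparator carries nearly the same fusion. A physical difference would have to produce fivefold more signal despite matched particle number and fluorescence, and do so only on A431. I find that very unlikely.

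I also wonder about material that pellets alongside the vesicles, particularly residual DNA-polyethylenimine complexes, which can stick to cells. The wash reduces these, and any remainder should be similar in both preparations. To explain the result, they would have to favour the targeted preparation three times while sparing MCF-7, which is not how nonspecific cationic sticking should behave. The dye-only controls separately address labelled aggregates formed by the dye.

Finally, A431 and MCF-7 differ in more than EGFR. General stickiness is covered by the non-binding vesicles on the same cells, so the alternative would need an abundant, A431-selective second target for this monobody. With roughly a million or more EGFR molecules per A431 cell, the intended receptor is much the likelier explanation. EGFR knockdown would make that attribution direct.

I think you could reasonably claim that displaying the monobody gives your vesicle preparations reproducible, selective binding to EGFR-rich cells, with about five times the control signal on A431, consistent with EGFR-mediated targeting. That figure describes relative binding at the tested dose rather than affinity. Uptake, cargo delivery, binding at lower receptor densities and targeting in vivo would each need their own experiments.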